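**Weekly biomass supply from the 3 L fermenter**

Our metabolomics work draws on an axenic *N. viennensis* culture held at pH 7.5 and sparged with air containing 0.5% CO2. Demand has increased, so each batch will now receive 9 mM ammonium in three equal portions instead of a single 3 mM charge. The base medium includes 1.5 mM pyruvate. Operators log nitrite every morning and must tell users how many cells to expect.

1. Pair every 3 mM ammonium portion with at least 1.5 mM pyruvate, reaching 4.5 mM overall. Each portion generates more peroxide, which consumes more scavenger. Being an autotroph does not spare the organism this need.
2. Examine the culture for contaminants after feeding, since bacteria can live on the supplement.
3. During the first portion, work out yield = change in cell density ÷ change in nitrite. This tells you what healthy growth should deliver.
4. After later portions, compare that prediction with counts, or with fluorometric DNA readings calibrated against qPCR. The morning log cannot reveal a shortage, because oxidation can outlast growth.
5. If biomass stalls while nitrite increases, make up any missed pyruvate immediately and count again. Confirmation matters because the one-to-two proportion is provisional, and its benefit has not been cleanly separated from that of feeding changes.
6. Quote users the latest measured cells/mL × 3,000 mL, less handling losses. A forecast from nitrite alone could promise far more than an underfed vessel contains.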